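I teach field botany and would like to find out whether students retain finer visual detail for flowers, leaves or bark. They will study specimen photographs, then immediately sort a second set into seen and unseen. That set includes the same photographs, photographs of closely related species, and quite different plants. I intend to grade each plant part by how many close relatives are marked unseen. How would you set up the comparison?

I would change the answer sheet. A student may mark a relative's bark unseen because its fissures differ from those she remembers, or because she recalls no such bark at all. Your grading would reward both, allowing the least memorable plant part to win.

Use three boxes, explained the same way to every class: "old" for the identical photograph, "similar" for one resembling a studied photograph, and "new" for something altogether different. Make sure that flowers, leaves and bark each have their own unrelated plants.

For each student and part, discrimination is the fraction of relatives marked similar minus the fraction of unrelated plants marked similar. Compare parts within students. Assess recognition on its own, as the fraction of repeats marked old minus the fraction of unrelated plants marked old. Never pool "similar" with "new," since that restores the ambiguity.

This advice comes from memory for emotional scenes, so its importance for plants is uncertain. To check, also rank the parts by P(new | relative) − P(new | repeat) and see whether the order changes.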